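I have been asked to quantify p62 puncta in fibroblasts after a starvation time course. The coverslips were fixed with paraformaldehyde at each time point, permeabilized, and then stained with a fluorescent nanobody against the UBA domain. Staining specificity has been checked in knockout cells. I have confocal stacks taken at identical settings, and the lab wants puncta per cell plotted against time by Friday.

Could the reagent have changed the assemblies I am counting? A UBA nanobody can disrupt p62 oligomers despite intact PB1 domains, which would matter if it were expressed in living cells or mixed with native protein. Here it arrived after fixation, when the structures were already crosslinked in place. It had no opportunity to alter assembly during starvation, so I can treat this as ordinary immunofluorescence. I will segment the cells, apply one intensity and size threshold throughout, count puncta per cell, and plot the means from independent experiments at each time point.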